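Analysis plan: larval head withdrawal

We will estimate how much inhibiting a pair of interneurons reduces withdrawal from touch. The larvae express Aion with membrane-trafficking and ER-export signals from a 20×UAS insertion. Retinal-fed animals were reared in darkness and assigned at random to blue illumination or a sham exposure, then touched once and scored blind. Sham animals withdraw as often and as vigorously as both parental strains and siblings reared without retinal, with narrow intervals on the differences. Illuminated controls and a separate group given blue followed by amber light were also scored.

A hurried reading would reject these data because of the 20×UAS vector, and would delay a sound result while a weaker line was built. Strong expression of a trafficking-enhanced silencer can impair behaviour before activation, leaving less response to suppress. When that happens, light leaks must be excluded and expression lowered, usually by moving to 5×UAS. Here, the unilluminated, retinal-fed animals match the parental and no-retinal controls in the very assay being analysed. The defect is absent, and we will analyse this line as usual.

The primary estimate will be the proportion withdrawing after sham exposure minus the proportion withdrawing after blue light, with a 95% confidence interval. Each larva counts once. Logistic regression with group, illumination, their interaction and testing day will establish whether light affects the experimental animals more than the controls.

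We will assess reversal by comparing the amber-reset group with sham animals. A clear reduction will count as inhibition even if some larvae still withdraw. No adjustment for expression level is needed.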